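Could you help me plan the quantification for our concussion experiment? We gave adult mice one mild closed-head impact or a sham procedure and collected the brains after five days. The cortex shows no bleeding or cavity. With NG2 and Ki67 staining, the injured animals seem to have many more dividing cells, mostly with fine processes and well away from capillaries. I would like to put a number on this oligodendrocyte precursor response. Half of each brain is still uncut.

What catches my eye is that NG2 is your only identity marker after an insult that can make microglia divide. Those microglia can label for NG2 and keep fine processes in normal-looking cortex, inflating your apparent precursor response. The evidence comes from irradiated male rats, so treat this as a precaution and measure the overlap in your mice.

1. Cut the remaining injured and age-matched sham tissue, and stain NG2, Ki67 and Iba1 together. Avoid substituting CD68, which leaves many microglia undetected.
2. Image confocal planes about 0.5 µm apart, accepting only labeling that surrounds the dividing nucleus.
3. Above all, score every Iba1+ cell as microglia/macrophage. Reserve "presumptive precursor" for nonvascular NG2+/Iba1− cells.
4. Verify with an NG2/Iba1/PDGFRα series that nearly all such cells express PDGFRα.
5. Give both dividing populations per cubic millimeter for each region.

With c as the Iba1+ share of NG2+/Ki67+ cells, your corrected fold change is the original multiplied by (1 − c_injured)/(1 − c_sham). It describes division and does not demonstrate oligodendrocyte replacement.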